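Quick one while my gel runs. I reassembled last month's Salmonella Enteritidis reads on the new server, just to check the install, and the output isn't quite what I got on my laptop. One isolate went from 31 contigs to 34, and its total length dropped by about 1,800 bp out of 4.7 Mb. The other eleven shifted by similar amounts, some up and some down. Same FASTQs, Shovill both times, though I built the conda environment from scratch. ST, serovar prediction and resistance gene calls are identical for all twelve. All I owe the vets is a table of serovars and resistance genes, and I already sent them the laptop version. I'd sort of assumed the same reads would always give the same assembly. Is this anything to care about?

No, this is normal, and the table you sent the vets stands. A shift of 1,800 bp is about 0.04% of the genome, and identical ST, serovar and resistance calls across all twelve are good evidence that the install works.

Your fresh conda environment probably pulled in different versions of SPAdes or Shovill's other dependencies, which can happen even when the Shovill version matches. Different thread or memory settings can also nudge the result. These change a few borderline decisions about where to break at repeats and which short contigs to keep, giving just the sort of small movement in both directions that you saw. You can only expect identical assemblies when the software and settings match as well as the reads.

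There's no need to rerun or resend anything. Save the server setup with "conda env export > shovill.yml" so you have a record of the versions, and go ahead and use it for the next batch.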